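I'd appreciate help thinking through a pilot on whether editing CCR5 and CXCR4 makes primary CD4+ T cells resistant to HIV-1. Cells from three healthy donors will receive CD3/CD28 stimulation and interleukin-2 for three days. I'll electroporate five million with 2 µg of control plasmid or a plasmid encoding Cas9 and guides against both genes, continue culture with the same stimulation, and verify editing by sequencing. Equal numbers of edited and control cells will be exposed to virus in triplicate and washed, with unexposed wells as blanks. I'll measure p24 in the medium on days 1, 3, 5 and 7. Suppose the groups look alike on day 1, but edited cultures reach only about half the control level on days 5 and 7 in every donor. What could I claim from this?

Let's start with how much editing a twofold difference needs. An HIV-1 cycle takes roughly two days, so we get two or three rounds by days 5 to 7. If a quarter of the cells lose the relevant co-receptor, each round runs at about 0.75 of control, giving 0.56 after two rounds and 0.42 after three. Modest editing is enough. Day 1 largely reflects leftover inoculum, so agreement then suggests similar exposure and washing, but says little about cell health.

Now we put toxicity beside that. Could cutting two genes kill enough cells to mimic protection? We would need roughly a fifth to a quarter fewer productive targets throughout the spread, or a growth deficit of around 10% a day for a week. Most of the damage in this procedure comes from the pulse and plasmid DNA, which the control also receives. The cuts add some arrest and death, but only in transfected cells and mostly in the first few days, and counting equal live cells at challenge removes losses up to that point. A lingering deficit large enough to explain the whole result is unlikely. Challenging after recovery and counting viable cells in the unexposed wells would check it cheaply.

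We should also ask whether anything runs out. If controls exhaust their targets or exceed the assay range, the gap would usually shrink, so that would understate protection. A steady ratio on days 5 and 7 could simply mean spread is slowing.

With editing confirmed at a level of that order, we can claim that CCR5/CXCR4 editing gave these cultures partial resistance to the virus tested, roughly halving p24 output in all three donors, most plausibly through co-receptor loss. We haven't shown complete resistance, that half the cells are protected, or that both edits contributed. Claiming protection against both tropisms needs a CCR5-using and a CXCR4-using challenge.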